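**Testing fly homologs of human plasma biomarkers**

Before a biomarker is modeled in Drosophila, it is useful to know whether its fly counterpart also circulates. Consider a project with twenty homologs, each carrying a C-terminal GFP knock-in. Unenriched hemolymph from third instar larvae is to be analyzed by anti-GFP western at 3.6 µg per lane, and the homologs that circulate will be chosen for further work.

An empty lane in this assay does not demonstrate poor expression or failed secretion. As a rough guide, half or more of tagged proteins known to circulate also give no band. A single positive control verifies the procedure but cannot reveal how frequent these misses are.

Begin with a reference panel of several established hemolymph proteins, tagged in the same way as the homologs. Run it beside an untagged line at the standard load and at a several-fold higher one, although extra material is not certain to help. Score only bands of the predicted size that stand out from background.

Next, compare detection rates for the panel and the homologs at equal load. Similarly low rates mean that the assay could be responsible for the blanks, but they validate no undetected homolog. If reference proteins remain absent at the higher load, try GFP immunoprecipitation, checking its still uncertain benefit against those same proteins.

Where one load reveals nearly the whole panel, adopt it and give negative results more weight. Where many references remain missing, record blank homologs as inconclusive and apply a second assay before excluding them.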